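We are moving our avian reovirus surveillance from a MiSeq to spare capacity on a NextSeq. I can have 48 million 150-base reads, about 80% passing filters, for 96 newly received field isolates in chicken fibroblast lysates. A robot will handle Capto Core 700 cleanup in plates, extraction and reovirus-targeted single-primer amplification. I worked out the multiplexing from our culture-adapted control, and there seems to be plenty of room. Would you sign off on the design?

A calculation based on that control could overstate your viral yield tenfold or more. Field isolates prepared this way generally run at 1–5% viral, since neither the resin nor the amplification adequately excludes host rRNA. Changing the sequencer leaves that proportion much the same.

The requirement for 200× coverage is 200 × 23,500 / (150 × 0.8 × viral fraction). At 2%, that is nearly two million reads per well, against your 500,000.

Program an rRNA depletion between extraction and cDNA synthesis. The robot should hybridize DNA probes for chicken 18S, 28S and mitochondrial RNAs, add RNase H, destroy the probes with DNase I, and finish with beads. Retain two rounds of resin upstream. Together these usually give a viral majority, but budget 10% for unfamiliar isolates. That requires about 390,000 reads each, which fits if pooling is fairly even.

Yields vary widely and the supporting data are sparse, so sequence one column of field isolates first and measure its viral share. In the full run, subtract host reads, assemble de novo and examine all ten segments individually.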